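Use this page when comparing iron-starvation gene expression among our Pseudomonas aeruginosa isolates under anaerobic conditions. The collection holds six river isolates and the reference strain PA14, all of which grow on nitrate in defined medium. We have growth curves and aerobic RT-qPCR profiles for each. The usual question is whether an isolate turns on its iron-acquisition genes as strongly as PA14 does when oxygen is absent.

1. Impose starvation by adding the Fe(II)-binding protein calprotectin to complete medium. It lets cells multiply while strongly inducing PrrF and pvdS. Medium lacking iron nearly stops nitrate-dependent growth with little induction, so a normal isolate could appear defective.
2. Supply every vial with 10 mM nitrate, 5 µM Fe(II), the usual trace metals, and 1 mM calcium. Calcium tightens the protein's metal binding.
3. Inoculate oxygen-purged glass vials at OD600 0.05 from metal-replete precultures. Pre-starving is unlikely to help, as cells probably need some iron to respond.
4. Pilot 0, 10, and 20 µM calprotectin with matched buffer for 8 hours at 37°C. Experience elsewhere is mixed and the evidence rests mainly on one strain, so check every isolate.
5. Adopt the lowest dose that raises PrrF while viable counts climb, and confirm with feoB and phuR. Low yield and low cellular iron are insufficient, since both occur without a response.
6. Include znuA and mntH2, because the protein also captures zinc and manganese.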